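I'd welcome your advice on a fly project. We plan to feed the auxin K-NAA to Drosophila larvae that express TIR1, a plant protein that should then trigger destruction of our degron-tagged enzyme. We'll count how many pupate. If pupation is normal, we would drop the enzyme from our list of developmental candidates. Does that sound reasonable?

Try the auxin IAA too before dropping it. In C. elegans larvae with TIR1 throughout the soma, depleting NHR-25 blocks most animals' development on 4 mM IAA and none on equimolar K-NAA. That might not carry over to flies, but if it does, you could discard an essential enzyme.

Rear siblings on each auxin, at doses flies tolerate, and on each matching solvent. Include TIR1-only larvae on every food to detect toxicity. Keep the candidate if either auxin reproducibly impairs pupation with healthy controls. Otherwise, verify depletion and test a null mutant before removing it.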